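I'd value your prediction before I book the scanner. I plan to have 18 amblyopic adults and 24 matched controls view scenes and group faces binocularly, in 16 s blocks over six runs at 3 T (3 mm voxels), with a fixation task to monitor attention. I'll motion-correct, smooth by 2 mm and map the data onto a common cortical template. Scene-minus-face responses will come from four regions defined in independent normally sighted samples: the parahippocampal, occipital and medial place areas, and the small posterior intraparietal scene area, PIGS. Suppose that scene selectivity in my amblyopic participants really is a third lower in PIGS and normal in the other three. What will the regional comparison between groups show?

Let's start with what the regions do to each group. A template region captures only part of anyone's true patch, and a small area like PIGS suffers most. If we capture, say, 70% of the signal in both groups, a true 1.0 versus 0.67 becomes 0.70 versus 0.47, and the one-third deficit survives.

That cancellation would fail if PIGS sat somewhere else in amblyopic brains, because the regions come from normally sighted people. To mimic a one-third loss, we would need a consistent shift of roughly several millimetres, or much greater scatter between individuals. We have little reason to expect either. Amblyopia alters responses while leaving the broad layout of visual areas largely intact, and cortical alignment follows anatomy in both groups. The regions are also independent of your controls, so those participants gain no selection advantage. Any modest displacement would tend to exaggerate the deficit we have assumed, and individual peak locations would let us check it.

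We should also consider whether poorer fixation or attention could lower responses generally. With binocular viewing, the fellow eye supports fixation, and small eye movements matter little for scene and face blocks lasting 16 seconds. Shared effects largely subtract out, and your task would expose a large attention difference. A spurious loss across all four regions is therefore unlikely.

So we should expect scene-minus-face responses about a third lower in amblyopic PIGS, with similar group values in the parahippocampal, occipital and medial place areas. We would test the group-by-region interaction, allowing for the regions' different response sizes. With 18 and 24 participants, roughly 80% power for the PIGS comparison needs a difference of 0.9 standard deviations, so significance depends on between-person spread, but the design should recover the pattern you describe.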